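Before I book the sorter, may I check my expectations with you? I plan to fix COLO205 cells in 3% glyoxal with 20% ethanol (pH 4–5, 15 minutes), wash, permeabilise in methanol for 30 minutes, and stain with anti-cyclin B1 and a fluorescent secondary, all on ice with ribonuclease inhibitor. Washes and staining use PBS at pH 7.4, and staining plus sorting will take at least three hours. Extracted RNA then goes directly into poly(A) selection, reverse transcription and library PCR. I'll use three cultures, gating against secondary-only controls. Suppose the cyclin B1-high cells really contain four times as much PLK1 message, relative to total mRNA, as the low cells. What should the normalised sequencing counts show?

I'll follow the PLK1 message from cell to count. Glyoxal and alcohol hold it among fixed, precipitated proteins. Some could leak during washing or be nicked during staining, leaving its 5′ end behind at poly(A) selection. Cold and ribonuclease inhibitor limit that damage, and both populations share a tube until sorting, so I'd expect similar fractional losses.

Could it turn into something unreadable? Glyoxal adds to guanine, and persistent adducts would obstruct reverse transcriptase. But deliberate glyoxalation uses heat and denaturant, whereas fifteen minutes on ice at acidic pH should modify far less. The adducts are also reversible. Hours in glyoxal-free PBS favour their release, though slowly on ice, and the usual heating in mildly alkaline buffers during selection and priming helps further. The poly(A) tail has no guanine, so capture is spared, and PCR copies unmodified cDNA. To halve your ratio, residual damage would have to halve PLK1 recovery, relative to other messages, specifically in the high cells. I see no plausible source for that much bias.

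At the sorter, the message travels with its cell, and your fourfold difference already describes the gated populations. Finally, the high cells, mostly in G2/M, probably contain more RNA overall, but you have defined the difference relative to total mRNA, which is what library-size normalisation measures.

I'd therefore expect about four times the normalised PLK1 counts in the cyclin B1-high cells, a log2 fold change near 2. I would book the sorter without adding a separate adduct-reversal step.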